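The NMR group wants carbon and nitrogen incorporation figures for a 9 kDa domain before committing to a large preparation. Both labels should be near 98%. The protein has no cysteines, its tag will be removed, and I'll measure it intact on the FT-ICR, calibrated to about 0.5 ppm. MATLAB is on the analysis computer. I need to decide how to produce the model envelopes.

It's tempting to treat the model as exact, yet I'm asking for one in which the rare isotopes have become the common ones. Software tuned for everyday cases may accept such numbers and return a smooth, convincing curve in the wrong place.

For me, that would mean good peaks failing to match. I'd probably blame the instrument and relax the tolerance, and at 2 to 5 ppm many wrong carbon and nitrogen combinations fit well.

MATLAB's isotopicdist, with nothing altered but the abundances, can miss by over 15 ppm at this enrichment, about 0.14 Da for my domain. Its natural-abundance Fourier settings are the likely reason, though support is sparse and the direction unreported. A fine grid is no guarantee.

I'll use emass, which builds each centroid directly from atomic distributions. Before fitting, I'll check its 100% mass against hand arithmetic, and its mean mass at 98% against the abundance-weighted atomic masses. Then I'll search both enrichments, refining to 0.1 percentage point and matching within 1 ppm, and accept only a compact minimum away from the grid's edge.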